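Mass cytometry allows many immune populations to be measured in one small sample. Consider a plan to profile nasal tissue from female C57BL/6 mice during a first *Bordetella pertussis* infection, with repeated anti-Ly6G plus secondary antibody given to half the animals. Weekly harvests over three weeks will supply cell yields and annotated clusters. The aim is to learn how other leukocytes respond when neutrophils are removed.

A single neutrophil cluster is too coarse to support that interpretation. In this model, treatment suppresses the nasal Siglec-F+ subset more consistently than the Siglec-F− subset, through a mechanism that remains unresolved. Merging them can disguise persistence on any instrument. Laboratories differ in their results, so the pattern needs checking in each one's own model.

Include metal-tagged anti-Siglec-F in the surface cocktail, and do not discard positive events wholesale as eosinophils. Apply anti-Ly6G after fixation and permeabilisation, because the treatment antibody occupies the surface epitope. Exclude circulating cells with an intravenous CD45 label that the instrument can detect. Then separate CD11b+ Ly6G+ events by Siglec-F, and convert their frequencies to absolute numbers using the cell yields.

For each subset and week, percentage depletion is 100 × (1 − mean treated number / mean control number). Controls are infected, harvested alongside, and given isotype plus secondary. Describe other leukocytes as responding to loss of both subsets only where both confidence intervals exceed preset thresholds.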